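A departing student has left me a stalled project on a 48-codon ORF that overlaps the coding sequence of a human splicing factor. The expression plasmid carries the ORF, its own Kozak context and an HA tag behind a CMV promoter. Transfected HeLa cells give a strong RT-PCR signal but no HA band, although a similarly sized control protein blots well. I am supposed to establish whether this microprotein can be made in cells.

I should restore the native sequence all the way to the transcript's 5′ end before judging this ORF. The trimmed design looks efficient, but start recognition can depend on sequence far outside the Kozak motif. Ribosomes may be scanning straight past, and the missing region could help enough to offset its competing AUGs.

I'll compare the existing plasmid with two long versions, one intact and one with its upstream AUGs mutated. The intact one suits questions about regulation. The mutated one is my best bet for yield, since those AUGs still carry a cost.

All three will have identical 3′ ends and go into HeLa as DNA, with protein and mRNA measured from the same transfections. Shortcuts could mislead me here: transfected mRNA may narrow the difference, and lysate may favour the very construct that fails in cells.

If a band appears, mutating the microprotein's own start should remove it. The evidence behind this approach is slim, and many small ORFs need no such help, so my own comparison will have to decide.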